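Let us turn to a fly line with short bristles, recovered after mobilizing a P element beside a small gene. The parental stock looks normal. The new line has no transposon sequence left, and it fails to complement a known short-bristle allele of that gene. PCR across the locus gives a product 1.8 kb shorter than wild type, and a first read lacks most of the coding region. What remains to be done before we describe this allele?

When an excision line has a phenotype but its insertion site looks intact, we worry about a tiny indel a kilobase or two away. Then we sequence the whole gene and its flanks against the parent.

Here, however, most of the coding region is missing. That deletion already explains the bristles, and the complementation result agrees. We have no reason to hunt through more kilobases, so we proceed normally. Sequence across the breakpoints, record exactly what was removed, and confirm that a wild-type transgene restores the bristles.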